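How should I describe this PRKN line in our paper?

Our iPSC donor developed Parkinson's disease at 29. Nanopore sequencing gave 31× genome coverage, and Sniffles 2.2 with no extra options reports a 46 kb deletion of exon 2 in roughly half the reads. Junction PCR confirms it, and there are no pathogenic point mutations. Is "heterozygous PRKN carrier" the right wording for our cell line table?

Write "undetermined" until you have checked depth. Your PCR confirms one allele, but Sniffles' default coverage filter can discard a larger deletion on the other.

Graph binned coverage over PRKN plus several megabases around it, relative to the diploid baseline. Look for another stretch near 0.5, or gains near 1.5 or 2. Adding `--long-del-coverage 1.5` may recover a missing deletion, though it is permissive, so demand matching depth and junction reads. For large gains, rely on the graph, as they may stay uncalled even after you retune and realign.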